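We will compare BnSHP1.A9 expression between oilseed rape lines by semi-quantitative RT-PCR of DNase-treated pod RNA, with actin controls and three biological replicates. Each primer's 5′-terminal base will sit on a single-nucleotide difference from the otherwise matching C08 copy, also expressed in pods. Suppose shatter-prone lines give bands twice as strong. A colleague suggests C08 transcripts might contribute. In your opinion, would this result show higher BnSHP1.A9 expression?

No. The result would suggest that shatter-prone lines have more transcript from the A9 and C08 copies combined, but it would not show which copy had increased.

Your colleague's concern turns on whether these primers can distinguish the two, and the mismatches are in the wrong place for that. Polymerase extends from a primer's 3′ end, so a mismatch there can strongly hinder amplification. A mismatch at the 5′-terminal base barely changes the melting temperature and leaves extension unaffected. Having one on each primer adds little, and once the primers are incorporated into products, later cycles have perfectly matched templates. Both transcripts should amplify with nearly equal efficiency and give bands of the same size.

Because C08 is expressed in pods, its contribution could be substantial. Nor can it be treated as a shared background, since its expression may differ between lines. For example, if the copies contributed equally in resistant lines, tripling C08 with no change in A9 would double the band. Actin normalisation, DNase treatment and biological replication address loading, genomic DNA and variability, but none identifies the source of the product.

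I would redesign the primers so that the distinguishing bases fall at their 3′ ends, adding a deliberate mismatch nearby if needed. Check that those bases distinguish the copies in every line being compared. Then test the primers on cloned A9 and C08 templates, confirming that C08 gives negligible product at the cycle number used, and keep that number within the exponential phase. Alternatively, amplify both copies across an internal sequence difference and use sequencing or a copy-specific digest to measure their proportions.

Until one of these is done, the finding should be reported as higher combined BnSHP1 expression.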